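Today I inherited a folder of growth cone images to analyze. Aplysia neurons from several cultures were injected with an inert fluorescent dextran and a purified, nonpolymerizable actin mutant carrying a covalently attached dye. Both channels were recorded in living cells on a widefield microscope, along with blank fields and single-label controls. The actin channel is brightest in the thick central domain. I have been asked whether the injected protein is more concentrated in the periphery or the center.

Raw brightness mostly follows thickness, so I need to divide by dextran. Before settling on that, I should ask whether anything besides the protein of interest contributes to the numerator.

That would be a concern if these were fixed cells stained with DNase I. That probe labels pointed ends and mitochondria along with monomer, and central mitochondria can make peripheral enrichment look smaller than it is. I would then want sister cells extracted alive, to measure the leftover staining region by region.

Here the dye is attached to the injected protein itself. No probe has been applied that could bind other targets, and the protein counts toward my question wherever it sits. An extracted group would have no off-target staining to reveal. The ordinary volume ratio is the right analysis, and I will proceed with it.

1. I will check that the channels are aligned and unsaturated, and that the cone did not move appreciably between exposures. The single-label controls will show any bleed-through.
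2. I will subtract background from each channel and mask pixels with negligible dextran, where division would magnify noise.
3. I will outline the periphery and center by the same morphological rules in every cone, before viewing the ratios.
4. For each region, I will calculate R = mean labeled actin/mean dextran.
5. For each cone, I will calculate E = R(periphery)/R(center), which cancels differences in the amounts injected.
6. I will plot the individual E values by culture and give an uncertainty interval that respects that grouping.

An E reliably above 1 will mean that the periphery holds more injected protein per unit of accessible volume. A value near 1 will mean that thickness explains the bright center, and a value below 1 will indicate central enrichment. I will describe the result as the relative distribution of the injected mutant, which is what I was asked for.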